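Normalizing each reporter to its output when tested alone is meant to isolate competition between two genes in a virus-free influenza assay. But extra polymerase can depress that solo reading, possibly by leaving a partner protein in short supply. The weaker reporter then scores better while actually producing less.

I also read about dividing RNA sequencing counts by one factor per sample. Genes that don't grow in proportion to total reads keep a trend that distorts their correlations, however clean the overview looks. In both, the divisor doesn't behave as the correction assumes, and repetition would only reproduce the error.

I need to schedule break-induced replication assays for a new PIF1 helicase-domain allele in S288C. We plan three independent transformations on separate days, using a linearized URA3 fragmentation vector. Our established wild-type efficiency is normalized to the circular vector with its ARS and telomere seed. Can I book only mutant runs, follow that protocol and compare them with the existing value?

The circle's count is my solo reading, or my scaling factor, and it may depend on the allele as well as on competence. If it drops, three replicates could agree nicely on an inflated efficiency. Unlike a sequencing trend, an empty plate would leave me nothing to correct.

I know that a circle with a telomere seed can fail entirely in pif1-m2, though it needs no repair, probably because Pif1 acts on the repeats. My allele is untested, so the first booking must be a pilot of that circle and a seed-free URA3 CEN/ARS plasmid in both strains. A mutant-specific shortfall of the former would rule it out. In that case I need at least three runs of both strains, each with 100 ng of linear vector and of seed-free control. I will reserve those wild-type slots now, because a new control shifts the ratios and would make our existing value unusable.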